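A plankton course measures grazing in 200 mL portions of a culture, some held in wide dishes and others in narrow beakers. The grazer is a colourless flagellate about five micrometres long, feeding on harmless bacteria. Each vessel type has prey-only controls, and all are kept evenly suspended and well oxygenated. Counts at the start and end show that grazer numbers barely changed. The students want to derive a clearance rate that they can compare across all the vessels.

The grazer is only five micrometres long, so it swims at a Reynolds number far below one. Vessel proportions matter for cladocerans, which slow down and clear less in deep, narrow water, probably because they spend longer climbing against gravity and then rest more. That mechanism is unlikely to operate in a microbe whose motion is dominated by viscosity, so the ordinary derivation applies.

Let N grazers each clear a volume F per hour from a total volume V. Together they remove prey at a fractional rate NF/V. If prey also grow at rate k, their density follows dC/dt = (k − NF/V)C.

Starting from C0, controls reach Cc = C0 × exp(kt) after t hours, while grazed vessels reach Cg = C0 × exp(kt − NFt/V). Dividing cancels both starting density and growth, leaving F = V × ln(Cc/Cg)/(Nt).

Use V = 200 mL, obtain N by multiplying flagellates per millilitre by 200, and pair each vessel with its own type of control. Then compare the rates as usual, without adjusting for depth or width.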